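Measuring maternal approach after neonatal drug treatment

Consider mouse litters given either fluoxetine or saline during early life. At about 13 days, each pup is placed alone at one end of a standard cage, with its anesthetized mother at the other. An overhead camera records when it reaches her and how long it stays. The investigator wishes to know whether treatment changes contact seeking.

The test depends on a floor that smells familiar. Although entirely clean bedding seems the best odor control, it can cause most pups to freeze even in their mother's presence. Latencies then cluster at the time limit, masking drug effects or confusing fearfulness with reduced contact seeking.

Prepare each floor from 30 cc of soiled bedding from the pup's home cage and 100 cc of clean corncob, or about 23% soiled by volume. Collect it the same way for every litter, and leave no concentrated patches to compete with the mother. Keep the animals warm, position the mother consistently, and record for five minutes. Renew the mixture in a cleaned, dry cage for each pup.

This formulation is workable, but its advantage over other ratios is unknown. Establish beforehand that most untreated pups approach, and check again for any new strain, age or species.

Report arrival, latency, time beside the mother, distance from her and immobility. Pups that never arrive contribute censored latencies, and the analysis must account for litter.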